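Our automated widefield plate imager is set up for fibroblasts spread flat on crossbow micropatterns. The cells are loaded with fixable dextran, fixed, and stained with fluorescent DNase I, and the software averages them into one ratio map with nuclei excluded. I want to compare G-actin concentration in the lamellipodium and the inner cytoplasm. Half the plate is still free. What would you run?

Use those wells to measure non-extractable staining, because your ratio also counts mitochondria and filament pointed ends. Extract living sister cells for 3–5 minutes with 1% Triton X-100 in osmotically matched stabilizing buffer containing phalloidin and taxol. Wash, fix, stain, and image identically. For each region, report f = mean extracted DNase I / mean fixed-first DNase I, without dextran division. A higher inner f means lamellipodial enrichment is probably understated, as seems true of growth cones. A higher edge f means it could be an artifact. Fibroblasts could go either way.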